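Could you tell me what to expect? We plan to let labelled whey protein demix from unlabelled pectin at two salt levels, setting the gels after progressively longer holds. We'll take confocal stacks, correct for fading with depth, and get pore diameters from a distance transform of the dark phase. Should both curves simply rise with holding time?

Most people would worry about deep slices looking falsely porous, but your depth correction addresses that. I'd ask instead how the software knows a wall when it meets one. It goes by outline, and anything recognised that way can be confused with something else that makes an edge. In cultures burst by viruses, for example, bacteria unable to make biofilm can still clump, and software that counts dark objects credits them with biofilm.

Your impostor would be a protein droplet stranded inside a growing pore. Though correctly segmented, it would act as a wall, and even a central speck can halve the largest inscribed diameter. If only one salt level traps droplets, its curve could flatten and suggest arrested coarsening.

That is only a suspicion for whey, so look through the pore interiors at both salt levels, especially after long holds. Find any bright islands wholly enclosed by pore in 3D, reassign them to pore space in a copy of the mask, and recalculate. Check against manual wall-to-wall widths, ignoring droplets, and report those widths wherever droplets can't be separated from walls.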